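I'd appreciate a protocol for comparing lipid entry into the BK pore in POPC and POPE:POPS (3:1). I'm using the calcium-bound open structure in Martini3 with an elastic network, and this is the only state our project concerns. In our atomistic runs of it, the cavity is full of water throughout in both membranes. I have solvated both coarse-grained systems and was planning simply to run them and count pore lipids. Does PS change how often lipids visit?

The deciding detail is that your open cavity stays full of water atomistically in both membranes. Trouble arises when a pore should dewet, as calcium-free BK usually does, but the coarse-grained model stays wet. Such a comparison needs an additional water-excluded condition, because hydration can change both occupancy and the composition effect. Your state is hydrated, so ordinary solvation represents it and you can proceed as planned.

1. Keep the structure, elastic network, salt, temperature and run settings the same across membranes, so that differences can be traced to the lipids.

2. Add pure POPE. Your current pair changes both the main headgroup and the charge, whereas comparing POPE with POPE:POPS isolates the addition of PS.

3. Build several independent replicas of each membrane, with fresh lipid placements. Equilibrate them, then sample tens of microseconds per composition, since visits may be infrequent.

4. Align the frames on the protein and define the pore as a cylinder of 1 nm radius, reaching 2 nm from the innermost filter residue toward the cytoplasm.

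5. In each frame, count water beads, headgroup beads, tail beads and distinct lipid molecules. Track which lipids enter and leave, so you can distinguish one long stay from many short visits.

6. Check the model against your atomistic runs. Each water bead represents four molecules, and each lipid bead represents about four heavy atoms. Use the same counting region at both resolutions.

7. Report mean occupancy and visit frequency for each membrane, with error bars across replicas. Treat the frequencies as relative, because coarse-grained time does not map directly onto real time. Describe occasional headgroups as visits, since they do not establish block.

If POPE and POPE:POPS differ by clearly more than the replica uncertainty, you can report that PS affects lipid entry into the open pore in this model.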